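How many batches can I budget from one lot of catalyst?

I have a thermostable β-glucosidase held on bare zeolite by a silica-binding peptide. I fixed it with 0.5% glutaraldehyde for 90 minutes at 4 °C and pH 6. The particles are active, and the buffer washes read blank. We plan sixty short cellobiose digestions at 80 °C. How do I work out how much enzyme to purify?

Check the attachment before budgeting, because that treatment probably left much of your enzyme removable. A reuse curve could then mix enzyme escape with thermal decay. Blank washes cannot settle this, since the peptide withstands buffer unaided.

Give an aliquot three five-minute rounds of 1 M betaine, pH 6, at room temperature, alongside unfixed particles that should release their enzyme. Assay the input, eluates and solids. Your preparation may retain only about half as much activity as a thoroughly crosslinked one.

If the eluates are active, remake it with 10% glutaraldehyde. For each 5 mg of zeolite carrying 20 µg of enzyme, use 40 µL of 25% stock and 60 µL of 50 mM phosphate, pH 6. Rotate for 1.5 hours at 4 °C, wash three times with 500 µL, and repeat the challenge. This dose has limited evidence behind it, so check that total activity survives.

Then cycle fixed and unfixed particles on cellobiose, since unfixed ones can perform better early. Divide sixty by the number of cycles giving acceptable conversion, round up, and multiply by the enzyme needed per charge.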